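How much does a quiet assay tell me? I have been reading that steroid-treated zebrafish larvae can show intact muscle until warming sets them swimming, whereupon fibres detach. At rest, they probably never load the weakened tissue enough to break it.

Vessel cultures made from stem cells have a similar blind spot. One compound turns them into flat sheets, but only alongside added growth factors, so a screen in basal medium misses this. Each outcome takes two things acting together.

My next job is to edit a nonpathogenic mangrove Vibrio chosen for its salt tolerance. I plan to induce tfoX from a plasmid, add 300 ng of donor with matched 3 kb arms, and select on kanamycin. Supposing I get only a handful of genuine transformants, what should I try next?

I would have provided just one input, and a missing partner can make a capable system look inept. TfoX corresponds to the steroid or compound. Its partner is QstR, which uptake genes also require. I could underrate this isolate and spend weeks deleting the nuclease gene dns.

Before that, I will put qstR behind tfoX in one operon and compare it with tfoX alone and empty vector. Gains can exceed 100-fold, probably because native QstR is scarce, though support is slender. If transformation stays weak, I will test a LuxR-responsive reporter in dense culture, since qstR often depends on quorum sensing. Only a low signal would justify deleting luxO, after which I would recheck growth.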